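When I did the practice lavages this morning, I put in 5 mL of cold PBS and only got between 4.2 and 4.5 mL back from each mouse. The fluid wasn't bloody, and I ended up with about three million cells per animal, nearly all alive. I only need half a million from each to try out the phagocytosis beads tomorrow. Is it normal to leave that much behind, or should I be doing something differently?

Yes, that's normal. Getting back 84 to 90% is good recovery, since some fluid always stays between the organs, and three million viable cells is a typical yield from an untreated mouse. Keep your technique as it is, because chasing the last drops risks nicking the gut or a vessel.

For tomorrow, remember that only about a third to a half of those cells are macrophages, which still leaves you plenty. Plate them today in complete medium rather than leaving them in PBS. Half a million total cells per well suits a 24-well plate, or use about a million for a denser layer. After two hours at 37°C, gently rinse off the nonadherent cells and culture overnight. Seed a spare plate to keep on ice during the bead incubation, so you can distinguish surface binding from uptake.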